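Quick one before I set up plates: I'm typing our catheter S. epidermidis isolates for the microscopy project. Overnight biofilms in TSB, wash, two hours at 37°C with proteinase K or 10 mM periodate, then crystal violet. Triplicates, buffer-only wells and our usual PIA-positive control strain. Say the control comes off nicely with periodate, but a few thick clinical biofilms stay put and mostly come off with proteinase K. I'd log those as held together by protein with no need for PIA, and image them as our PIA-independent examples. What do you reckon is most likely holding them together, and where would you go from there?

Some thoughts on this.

Could this be simple washing loss? Buffer-only wells and triplicates should show that. Could the periodate be dead? Not if the control comes off. Does proteinase K release mean protein matters? Very likely, yes.

But does surviving periodate mean PIA is unnecessary? That reading needs periodate to disperse any biofilm that depends on PIA. Your control shows this for just one strain. What does the chemistry predict? PIA is a beta-1,6-linked glucosamine polymer. Periodate cuts between carbons three and four, opening the sugar ring without directly severing the chain. Oxidized polymer could therefore stay in place, especially when enmeshed with protein. Labs disagree on how often PIA-dependent biofilms survive periodate, and some never see it. The new aldehydes might even link to nearby amines. A thick biofilm also slows penetration and consumes more reagent, and your resistant isolates are the thick ones.

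Would proteinase K remove such a mixed biofilm? It could. Cutting protein anchors or bridges can release the whole layer, polysaccharide included. Crystal violet only reports what remains attached. So a protein matrix and a matrix needing both components could give the same result.

What do I think holds them together? My best guess is PIA together with proteins such as Aap or Embp. Truly PIA-independent S. epidermidis biofilms exist, but heavy growth in catheter isolates makes me lean toward a mixed matrix. I am only moderately sure of that. I am much surer that this assay cannot exclude it.

Where would I go next? I would set up the plates with an added dispersin B arm, including your control strain. That enzyme hydrolyzes the PIA backbone, so release would indicate that PIA is structural despite the periodate result. For isolates that resist it, I would check matrix extracts with an anti-PIA antibody. Log them as proteinase sensitive and periodate resistant for now. Image them as PIA-independent only if they resist dispersin B and show little or no PIA.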